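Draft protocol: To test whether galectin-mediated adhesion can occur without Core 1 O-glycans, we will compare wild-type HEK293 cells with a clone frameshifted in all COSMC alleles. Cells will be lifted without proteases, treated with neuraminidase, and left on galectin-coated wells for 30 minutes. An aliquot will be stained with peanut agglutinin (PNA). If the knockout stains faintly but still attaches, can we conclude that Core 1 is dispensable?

Comments: Digestion of surface glycoproteins during harvesting would be the common objection, but you use no proteases.

The weakness is that one supply line is cut and only a downstream effect is scored. Any other supply can sustain that effect and make the target seem irrelevant. In Arabidopsis, mutants that move a silencing RNA poorly between cells still show the bleaching it causes, probably because sap and other channels deliver it.

Here, continued attachment could rest on a continued trickle of Core 1, whose importance you would then underestimate. Fully edited HEK293 cells can retain weak PNA staining that is probably authentic, because COSMC2, formerly considered a pseudogene, seems to stand in inefficiently as chaperone for the synthase C1GALT1. Whether that would suffice for adhesion is unknown, so amend the protocol as follows.

1. Add a C1GALT1 knockout of the same line to both assays.
2. Measure PNA binding by flow cytometry after neuraminidase, using that knockout, no-lectin and sugar-competition controls to establish background.
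3. If the COSMC clone exceeds background, also delete COSMC2 with gene-specific guides and check that the excess disappears.
4. Call Core 1 dispensable only if galectin-mediated attachment persists in a verified synthase knockout or double chaperone knockout.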